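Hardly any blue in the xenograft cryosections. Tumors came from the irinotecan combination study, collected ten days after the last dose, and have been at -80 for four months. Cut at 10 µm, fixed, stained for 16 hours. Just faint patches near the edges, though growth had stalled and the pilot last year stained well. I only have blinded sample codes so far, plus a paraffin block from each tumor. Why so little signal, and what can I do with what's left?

My best bet is that the enzyme lost activity in storage. SA-β-gal can fade even at -80, so weak staining after four months doesn't rule out senescence. Overfixation or buffer above pH 6.0 comes next. A real loss of senescent cells is also possible, but you can't judge that until you unblind.

Try one more run. Cut fresh sections, fix in 0.2% glutaraldehyde for 5 to 10 minutes, and stain immediately in fresh mix at 37°C without CO2. Include freshly frozen mouse kidney or senescent cells, plus a tumor section at pH 4.0, which detects ordinary lysosomal activity.

- If the control stains but the tumor is weak even at pH 4.0, the tissue has lost activity.
- If the control fails, remake the reagents.
- If both stain but the tumor stays pale at pH 6.0, partial decay or true low senescence remains possible.

The paraffin blocks are your best fallback. X-gal won't work on them, but you can stain adjacent sections for p21, Ki-67 and lamin B1, looking for p21-positive regions with loss of the other two. Add cleaved caspase-3 and H&E, since cell death can also stall growth and those blue edges could be host macrophages. Score everything before unblinding.

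Keep some frozen tissue for qPCR of CDKN1A and CXCL8 with human-specific primers, and next time stain on the day of collection.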